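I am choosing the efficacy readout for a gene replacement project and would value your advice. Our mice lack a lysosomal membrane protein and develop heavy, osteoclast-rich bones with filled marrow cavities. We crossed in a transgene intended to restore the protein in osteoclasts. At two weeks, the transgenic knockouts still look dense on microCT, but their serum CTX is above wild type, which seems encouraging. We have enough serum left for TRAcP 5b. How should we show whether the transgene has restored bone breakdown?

Make resorption per cultured osteoclast your deciding endpoint. Even uncorrected mutants may have CTX at double the normal level or more, probably because they carry a huge number of weak osteoclasts. Your serum result could therefore occur with no rescue at all. A CTX/TRAcP 5b ratio cannot settle it, since both the mutation and the transgene could alter TRAP secretion.

**Collect the cells.** Take about six mice each from the knockout, transgenic knockout, and wild-type littermate groups. Work early, as severely affected pups may die by three to four weeks. Since bone occupies the marrow, use spleen cells in every group. Test each independent transgenic line separately.

**Grow the osteoclasts.** Put one million splenocytes in each well of a 24-well plate, add M-CSF at 25 ng/ml and RANKL at 50 ng/ml, and refresh the medium every two days. Allow seven days on mineral coating. Keep another set longer on bone slices and assay the medium for CTX, because a full rescue must restore collagen digestion as well.

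**Measure their work.** Stain companion wells for TRAP and count the positive multinucleated cells. Clear the test wells with 10% bleach, quantify the resorbed area, and divide by the count to obtain one value per mouse. Express each knockout group as a ratio to wild type, with a confidence interval.

**Judge the rescue.** Set a margin from wild-type variability before seeing these data, and confirm that the plain knockouts fall below it. A transgenic interval entirely above the margin on bone supports restored intrinsic function. One entirely below means resorption remains defective, and one crossing it calls for more animals. If osteoclasts scarcely form, investigate differentiation instead.

Successful cultures cannot prove that the cells work inside the mouse, so also look for restored ruffled borders in sections and for marrow cavities opening on later scans.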